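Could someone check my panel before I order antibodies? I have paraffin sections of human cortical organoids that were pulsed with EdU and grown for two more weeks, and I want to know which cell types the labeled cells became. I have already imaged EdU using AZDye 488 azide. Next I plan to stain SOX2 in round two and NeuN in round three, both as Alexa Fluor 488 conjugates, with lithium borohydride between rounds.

Order both antibodies in a bleachable color well away from green, such as Alexa Fluor 647. On the slides you have clicked, consider green permanently taken. Although borohydride clears Alexa Fluor 488 conjugates, EdU-bound AZDye 488 can remain bright after repeated applications. SOX2 and NeuN both stain nuclei, so leftover EdU would look entirely plausible, and the same cells could be called progenitors in round two and neurons in round three.

On unclicked sections, you can keep the green conjugates by moving EdU to the end. Image each antibody in turn, follow each with 15 minutes of 1 mg/mL lithium borohydride, and confirm its removal. Then do the click, which tolerates earlier borohydride exposure.

This persistence is known only qualitatively, from paraffin-embedded mouse tissue, so test it in your organoids. Photograph a clicked section before and after bleaching with identical settings and no new stain. The residual fraction is (post-bleach intensity − background) / (pre-bleach intensity − background). Whatever remains would have been added to your cell-type marker.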